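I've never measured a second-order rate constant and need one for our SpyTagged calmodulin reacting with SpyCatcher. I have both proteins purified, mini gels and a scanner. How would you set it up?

I'd run an equimolar time course and measure product by Coomassie densitometry.

1. Measure both concentrations carefully, using calculated extinction coefficients. Calmodulin lacks tryptophan, so contaminants easily inflate its A280.
2. Mix at 5 µM each in HEPES-buffered saline, pH 7.0, at 25 °C, with either 1 mM calcium or EGTA throughout. Start an overnight endpoint the day before.
3. At 0.5, 1, 2, 4, 8, 15 and 30 minutes, pipette 10 µL into hot SDS buffer and heat at 95 °C for five minutes. Include excess EGTA, because calcium changes calmodulin's mobility.
4. Run a 15% gel straight away, including the endpoint and a zero point with each protein denatured separately. Coupling may continue in stored boiled samples, possibly because SpyCatcher refolds, which would inflate k. Scan without saturation.
5. Divide each product band by the endpoint band to get the fraction reacted, f, checking that the endpoint is nearly complete.
6. Plot f/(1 − f) against seconds, using points below about 80%. The slope divided by the starting molar concentration is k.

Do three independent runs, then one at half the concentration, which should double the half-time and leave k unchanged. Give each run its own gel immediately, unless you have checked that stored aliquots match fresh ones.

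The original pair gives roughly 1,000 per molar per second, so expect a half-time near three minutes. For the 002 pair, try 0.5 µM with a more sensitive stain. The 003 pair is too fast for Coomassie and needs about 10 nM protein with a fluorescent label.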